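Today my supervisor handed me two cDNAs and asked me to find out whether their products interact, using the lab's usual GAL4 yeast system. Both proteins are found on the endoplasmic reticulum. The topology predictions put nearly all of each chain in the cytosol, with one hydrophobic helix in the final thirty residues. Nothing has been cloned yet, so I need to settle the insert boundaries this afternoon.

I will keep both proteins whole for the main test, with GAL4 domains fused at their N-termini, in both orientations. My instinct was to drop the helices to help nuclear entry. However, tail-anchored proteins can give specific signals intact, and the piece I discarded might be what binds or aligns them. I will make versions stopping before each helix for a side-by-side comparison, check their expression, and include an unrelated anchored ER protein to catch stickiness. Few families have been examined this way, so I cannot assume that mine needs its anchors.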